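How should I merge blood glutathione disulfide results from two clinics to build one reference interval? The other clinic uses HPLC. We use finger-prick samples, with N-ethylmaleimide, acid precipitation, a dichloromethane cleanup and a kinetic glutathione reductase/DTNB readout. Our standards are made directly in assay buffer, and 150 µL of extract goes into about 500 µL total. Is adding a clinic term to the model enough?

No, because your values probably carry a bias that belongs at the bench. With that much extract in the reaction, a dichloromethane cleanup cuts reductase activity by around half. The likely cause is solvent carried over in the water. Buffer standards miss this effect, and HPLC has no enzyme to inhibit. A clinic term could absorb the offset without telling you which level is right.

Change the cleanup to 1-octanol. Use five volumes per wash, shake for two minutes, centrifuge, and throw away the upper phase. Three washes remove about 99% of the N-ethylmaleimide while retaining roughly 95% of the rate, and you can neutralize straight away. Avoid chloroform and ethyl acetate, which inhibit more than your present solvent.

Put your calibrators through the whole procedure, check spike recovery, and measure split specimens at both clinics before pooling new results.

Don't simply double the old numbers. The size of the loss rests on limited evidence, so check yours by comparing processed and plain standards. Evaporating the dichloromethane might help, but that also needs testing.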